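A faint reading from a surgical fluorescence microscope seems to mean little tumour marker. But leaked lamp light can tilt the spectrum's background upward, and software that insists on a downward tilt probably underreports the marker.

Similarly, plastic particles often take up pollutants in a burst, then slowly. A single exponential anchored at zero accommodates the burst by exaggerating the rate constant. Each calculation holds something doubtful still, and something else moves to make up for it.

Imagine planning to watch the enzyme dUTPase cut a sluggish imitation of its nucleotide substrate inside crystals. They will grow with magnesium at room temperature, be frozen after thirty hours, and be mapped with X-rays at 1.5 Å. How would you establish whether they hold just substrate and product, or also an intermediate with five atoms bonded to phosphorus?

Here the thing held still is the product's pose, and the thing that moves is the apparent amount of intermediate. Attack flips the phosphate like an umbrella. In at least one dUTPase it can stay so positioned, even when the metal and severed fragment are no longer visible. Ready-made product settles differently, leaving an oxygen's density to be misread as a fifth bond.

The reference should therefore come from identical crystals allowed to finish the reaction. Add no fresh substrate, expect to wait more than four days, and sample several ages. When the two outer phosphates have vanished, build the remaining one from the map, and test a mixture of that pose and substrate before invoking an intermediate.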